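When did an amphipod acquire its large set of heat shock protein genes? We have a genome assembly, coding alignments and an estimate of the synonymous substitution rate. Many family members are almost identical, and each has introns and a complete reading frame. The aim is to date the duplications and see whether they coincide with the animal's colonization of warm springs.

Most people would convert pairwise synonymous divergence into time. That dates host duplications only if host duplications produced the pairs.

Consider how annotations accumulate. The host contributes H genes. A large DNA virus, integrated V times and carrying k family members, contributes kV more. These can have introns and intact motifs, so the annotator reports N = H + kV. With k = 1, recent insertions yield about V near-identical genes without any host gene duplicating.

We therefore need V independently. Align the flanks, extend their consensus to both termini, and establish viral identity through polymerase, capsid and envelope profile searches. An element of length L present V times occupies about VL bases. Thus V ≈ M/L, where M is its total nonoverlapping matched length in the assembly. Each complete insertion has two ends, so J host junctions give the cross-check V ≈ J/2.

If V approximates the tight clade's size, the apparent burst may be viral. Confirm each member's position, set aside viral and unresolved copies, and date only host paralogs, after considering allelism and gene conversion.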